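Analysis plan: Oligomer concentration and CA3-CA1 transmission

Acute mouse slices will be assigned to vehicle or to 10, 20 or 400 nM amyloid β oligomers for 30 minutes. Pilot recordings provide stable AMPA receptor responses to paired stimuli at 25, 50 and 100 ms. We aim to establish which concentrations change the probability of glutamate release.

The conventional analysis treats an unchanged paired-pulse ratio (PPR) as unchanged release, but receptor effects can also shape PPR. Our primary outcome will instead be FM1-43 unloading rate relative to vehicle, which will take precedence in any conflict. Doses will be analyzed separately, since low ones can enhance release and high ones suppress it.

The secondary outcome will be the change in PPR, defined as mean second slope over mean first slope, with desensitization blocked by 100 µM cyclothiazide in every arm. Solvent and duration will be matched. Parallel slices without cyclothiazide will separate its own action from drift.

Resting desensitization might obscure enhanced release, but this hypothesis awaits replication, and reports conflict on whether desensitization normally depresses PPR. We will check by adding cyclothiazide after treatment in additional slices. With Δ denoting the change it causes, we will directly test ΔPPR(vehicle) − ΔPPR(oligomers). A positive value will support masking only if control PPR rises.

Wherever imaging is unavailable, a null PPR will be reported as leaving altered release possible.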